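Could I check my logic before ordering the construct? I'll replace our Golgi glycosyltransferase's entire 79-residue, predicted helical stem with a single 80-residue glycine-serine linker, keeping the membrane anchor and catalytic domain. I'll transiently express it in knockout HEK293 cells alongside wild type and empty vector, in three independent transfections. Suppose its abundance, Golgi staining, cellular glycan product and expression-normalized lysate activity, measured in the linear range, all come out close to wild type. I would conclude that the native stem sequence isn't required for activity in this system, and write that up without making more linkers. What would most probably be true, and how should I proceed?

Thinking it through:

Could a stem that really matters still give wild-type results? My first worry is overexpression. A weak enzyme in excess can saturate the cellular glycan readout. But you would also have similar abundance and similar normalized activity in the linear range. A large catalytic defect should show there.

Could something else be making the product? A related transferase or an incomplete knockout might. Either would also appear with empty vector, so a clear rise above that control points to your construct.

What if the linker gets clipped and releases an active catalytic domain? That could preserve lysate activity. But extensive shedding should change cellular abundance or Golgi staining, and the active fragment would still lack the native stem. Could the linker's serines pick up sugars? They might, but the enzyme would again be working without its original sequence.

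Might the stem have a job that these assays miss? Yes, it could tune placement among cisternae or preference for particular protein acceptors. Your claim is only about activity in this system, so neither would contradict it.

Do I need more linkers, then? I would if this one failed, because lost sequence, lost stiffness and poor folding would be hard to separate. Success is easier to read. One working replacement of the whole stem shows that its sequence is dispensable. It leaves open whether a spacer of some length is needed.

If the results come out as you describe, I am fairly confident your conclusion is right. The stem most probably serves as a tether that tolerates a very different sequence. Order the construct, run the three transfections, and write that the native stem sequence is not required for activity in transiently transfected knockout HEK293 cells. I would make no further linkers.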